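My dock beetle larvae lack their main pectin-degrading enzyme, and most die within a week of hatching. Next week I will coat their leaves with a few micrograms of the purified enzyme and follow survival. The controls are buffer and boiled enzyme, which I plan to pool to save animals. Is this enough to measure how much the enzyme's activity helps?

Keep those controls separate. Larvae that cannot open leaf cells may be partly rescued by any exposed protein, including boiled enzyme. Add albumin at the enzyme's mass, and confirm that boiling destroys activity. Compare active with boiled enzyme for catalysis, and albumin with buffer for the protein benefit. Assume that both protein controls will fall halfway between buffer and active enzyme, which requires roughly four times the larvae per group that the full gap would. Evidence for the size of this effect is slim, so pilot those controls first.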